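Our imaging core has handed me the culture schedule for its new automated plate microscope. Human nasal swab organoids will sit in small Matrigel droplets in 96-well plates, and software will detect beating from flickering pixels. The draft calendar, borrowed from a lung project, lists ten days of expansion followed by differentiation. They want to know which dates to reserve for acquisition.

Changing the camera leaves the geometry the same. Embedded organoids normally point their cilia inward. Lung organoids already have a cavity, but most nasal ones stay solid, so the borrowed calendar could leave the software almost nothing to detect.

I need four extra days to open lumens. From day 0, the wells get Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin, without growth factors or inhibitors, and a refresh on day 2. Day 4 scans should show more hollow organoids and wider cavities. Then I can start complete PneumaCult-ALI with 10 µM DAPT, changed every second day.

That puts my booking on days 10–14. I must make the software count every organoid, since detecting only rings would hide the failures. Acetylated tubulin staining will confirm cilia.

The benefit has not been quantified, and experience varies between labs. My first plate will therefore include directly switched wells, so I can compare the fractions beating.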